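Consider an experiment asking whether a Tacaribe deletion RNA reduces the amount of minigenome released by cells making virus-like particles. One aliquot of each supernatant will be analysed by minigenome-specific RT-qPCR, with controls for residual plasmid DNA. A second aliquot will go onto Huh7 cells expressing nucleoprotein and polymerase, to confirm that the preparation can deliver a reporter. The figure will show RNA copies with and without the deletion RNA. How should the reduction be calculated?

Let M be the supernatant's minigenome concentration. Target luminescence depends on M and on the targets' helper supply. In Tacaribe assays, abundant helpers largely obscure deletion RNA interference even when M falls, so a comparison based on light would call for untransfected targets.

Here the measured quantity is Q = kM, where k reflects sampled volume and recovery. That aliquot never meets a target cell. With equal processing, k cancels:

Fractional reduction = 1 − Q(with deletion RNA)/Q(without).

Target treatment appears nowhere in this expression. Report that value and keep the helper-supplied delivery control.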